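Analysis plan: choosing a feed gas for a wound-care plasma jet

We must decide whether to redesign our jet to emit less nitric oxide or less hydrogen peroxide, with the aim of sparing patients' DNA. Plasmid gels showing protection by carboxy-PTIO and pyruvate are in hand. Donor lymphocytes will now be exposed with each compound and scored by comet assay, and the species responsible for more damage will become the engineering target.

No compound will inform the redesign until it has been tested on unexposed lymphocytes. Carboxy-PTIO can protect plasmid yet itself produce roughly 60% comet damage in these cells, with no further change under plasma. Comparing exposed samples alone could therefore wrongly clear nitric oxide. This effect rests on limited evidence, and the compound appears harmless in some other cells and assays, so the analyst must check it here.

Screening will match the planned concentration, embedding, time and temperature, and include solvent, buffer and positive controls. If damage exceeds buffer beyond replicate variation, we will reduce the dose or incubation and reconfirm plasmid protection, or replace the compound.

Three independent experiments will cover zero and several nonsaturating exposures. After plotting raw scores, we will calculate protection as 1 − (S − S₀)/(V − V₀), where S and V are exposed scavenger and vehicle scores and S₀ and V₀ their baselines. Only low, similar baselines qualify.

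The chosen target requires confirmation by an unrelated scavenger or direct measurement. Any species lacking a clean control will be reported to the engineers as undetermined.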